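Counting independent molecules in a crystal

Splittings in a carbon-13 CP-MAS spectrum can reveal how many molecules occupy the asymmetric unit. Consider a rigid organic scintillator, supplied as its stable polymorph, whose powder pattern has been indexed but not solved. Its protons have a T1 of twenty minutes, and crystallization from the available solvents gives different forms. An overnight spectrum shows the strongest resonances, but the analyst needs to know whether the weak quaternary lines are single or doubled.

Longer averaging helps little at roughly fifty scans a day. Instead, add 1.6 mol% anhydrous copper(II) chloride and ball-mill without solvent for 30 minutes at 30 Hz. This can shorten T1 to around one second while retaining the polymorph. The paramagnet need not be crystallized into the solid, probably because proton spin diffusion links crystal interiors to it. Experience with the treatment is narrow, and metastable, solvated, easily amorphized or copper-reactive solids may change. Compare diffraction patterns before and after milling, measure T1 again, and recycle at 1.3 times that value.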